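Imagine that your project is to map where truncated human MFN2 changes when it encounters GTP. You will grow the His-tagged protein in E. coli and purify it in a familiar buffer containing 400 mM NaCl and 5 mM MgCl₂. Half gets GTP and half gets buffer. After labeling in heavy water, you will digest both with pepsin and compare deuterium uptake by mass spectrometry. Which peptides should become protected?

You would predict the nucleotide pocket and the dimer interface. But consider what is in your reference tube. MFN2 purified this way brings GTP or GDP along from the bacterium, and most of it is already a dimer. It lets go of GDP slowly, and the dimers outlast hydrolysis. You would be subtracting one occupied, assembled state from another, and could miss the very protection you set out to map.

The decisive step is therefore the purification. Break the cells in 1 M NaCl at pH 7.5 without magnesium, and hold those conditions while you load, wash and elute the Ni-NTA column. Next, dialyze overnight against 800 mM NaCl, still without magnesium. If you cut off the tag, leave magnesium out of that reaction too. Restore it only when you run gel filtration, in 20 mM HEPES at pH 7.5, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

This gives you empty monomer. My own hunch is that the nucleotide is held less tightly without magnesium and that the salt helps the dimer come apart.

Now check two things. Denature a known amount, and measure the liberated GDP and GTP by HPLC at 254 nm against standards. Then put an untreated portion through gel filtration with light scattering to confirm the monomer mass. Why do both? Stripped MFN2 remains monomeric when you give it GDP, so its size cannot tell you that the pocket is vacant.

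Your protein will now bind nucleotide and dimerize with GTP. Its apparent capacity can be as little as roughly one site for every two molecules, so do not interpret uptake as though every chain must respond. For this map, take the verified empty monomer as your reference, and add GTP to a second portion of that same batch.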